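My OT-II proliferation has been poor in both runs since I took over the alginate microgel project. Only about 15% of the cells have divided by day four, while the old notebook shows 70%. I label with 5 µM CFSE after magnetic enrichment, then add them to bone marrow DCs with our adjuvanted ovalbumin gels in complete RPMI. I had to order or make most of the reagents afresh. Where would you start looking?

I would first check whether your complete RPMI contains 2-mercaptoethanol. Mouse T cells proliferate poorly without it, and notebooks often leave it unstated. Add it fresh at 50 µM, confirm the glutamine, and borrow a proven FBS lot if yours has changed.

Next comes CFSE, since 5 µM can be toxic in protein-free buffer. Try 1 µM in PBS with 0.1% BSA for five to ten minutes, then quench with complete medium and wash twice. CellTrace Violet is a gentler fallback.

Third are the remade gels, which may carry different amounts of ovalbumin or adjuvant, release it differently, or retain oil or surfactant. Measure loading after washing, and match the alginate grade and crosslinking to the notebook.

One plate should separate these. Compare your medium with a working mouse T cell medium, using both CFSE doses, and stimulate with anti-CD3/CD28 beads, DCs plus OVA 323-339 (1 µg/ml), DCs plus soluble ovalbumin (100 µg/ml) with and without adjuvant, or DCs plus gels. Use 50,000 T cells and 10,000 DCs per well.

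Poor bead responses implicate the medium, labelling or T cells. If beads work but peptide fails, check the DCs and that your CD4 cells are Vα2/Vβ5-positive. If only peptide and beads work, suspect the ovalbumin or its processing. If only gels fail, add empty ones to peptide wells to distinguish toxicity from poor delivery.

If the adjuvant lowers division and is a TLR7 or TLR9 agonist, it may be inducing suppressive nitric oxide and prostaglandin E2 in GM-CSF DCs. Test by blocking both with 40 µM L-NMMA plus 10 µM indomethacin, since either alone rescues poorly.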